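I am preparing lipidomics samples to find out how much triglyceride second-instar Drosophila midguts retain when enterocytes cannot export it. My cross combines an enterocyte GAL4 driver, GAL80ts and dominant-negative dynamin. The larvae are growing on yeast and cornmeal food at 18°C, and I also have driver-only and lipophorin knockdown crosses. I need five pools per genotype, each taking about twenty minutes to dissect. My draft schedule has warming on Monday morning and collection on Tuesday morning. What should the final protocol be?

Start from what the extract measures. For stored lipid L,

dL/dt = uptake + synthesis − export − consumption.

Export appears to require endocytosis of lipid transfer particle, so it fails soon after dynamin is inhibited. If the other terms stayed constant, waiting longer would give more signal. However, droplets increase within 3 hours, fill most of the posterior midgut by 6, and are strongly reduced by 24. The balance must therefore turn negative. Uptake may fail because dynamin also supports some delivery to the plasma membrane, though this is untested. Either way, Tuesday's guts could show unchanged or lowered triglyceride despite blocked export.

The protocol follows from catching the early rise.

1. Stain with Nile red at 0, 3, 6, 9, 12 and 24 hours after shifting to about 29°C, using your own stage and food and identically shifted driver-only controls.
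2. Pick the earliest time when loading resembles lipophorin knockdown. If you cannot run this pilot, use 6 hours.
3. Keep larvae at 18°C until almost the harvest stage, then transfer them to prewarmed food. Start pools twenty minutes apart so that all receive equal induction.
4. Expect triglyceride above controls, but do not estimate the fold change from pictures. Assay spare guts for total triglyceride to scale the internal standard, and normalise the final values to polar lipid.
5. Stain siblings at harvest. If you have antibodies, look for lipid transfer particle accumulating at enterocyte boundaries with lipophorin distribution unchanged. If droplets are sparse, check earlier times before extending induction or declaring failure.

Lipophorin knockdown causes sustained retention and needs no short window. Since that block lasts much longer, compare lipid species proportions as well as totals.

The timings come from qualitative imaging of second instars. The exact peak, the size of the triglyceride change and whether late levels drop below controls remain unknown.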